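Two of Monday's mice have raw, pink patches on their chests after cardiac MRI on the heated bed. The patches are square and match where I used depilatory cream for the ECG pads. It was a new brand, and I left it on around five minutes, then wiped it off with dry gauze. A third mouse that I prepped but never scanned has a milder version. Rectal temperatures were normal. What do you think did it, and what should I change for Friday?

These are almost certainly chemical burns from the depilatory. Five minutes is too long for mouse skin, and dry gauze abrades it while leaving alkaline residue behind. The unscanned mouse points to the cream, although warmth and ECG pads probably worsened the other two by sealing residue in and stripping skin on removal.

For Friday, I would make these changes:

- Avoid depilation if you can, by using paw electrodes with a little gel.
- If you need chest pads, clip first and apply a thin layer of cream for 30 seconds, and no more than 60 in total. Use your old brand if available.
- Remove it with wet gauze, rinse several times with warm water, and pat dry.
- Depilate a day or two ahead, so you can confirm the skin is intact, and moisten the pads before peeling them off.
- Check that the bed surface under the mouse stays below about 39 °C, especially over any heating pipes, since a normal rectal temperature doesn't exclude local overheating. If it's hotter, cover the mouse or warm the air so the bed can run cooler.

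Have your veterinary staff see all three mice today for pain relief and wound care. Meanwhile, rinse the patches gently with saline, provide soft bedding and check them daily, keeping cream and pads off until healed. If marks appear after scanning on skin that was healthy beforehand, check the adhesive and look for looped ECG leads, which can cause RF burns.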